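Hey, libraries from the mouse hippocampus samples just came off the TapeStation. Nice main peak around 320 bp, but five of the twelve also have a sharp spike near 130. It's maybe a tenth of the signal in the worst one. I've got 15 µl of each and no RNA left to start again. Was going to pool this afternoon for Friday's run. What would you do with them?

I'd give those five one more bead cleanup, then pool. A sharp spike near 130 bp is almost certainly adapter dimer, and it separates well from a 320 bp library, so Friday should be fine. It's worth removing because a tenth by mass is roughly a fifth of the molecules, and short fragments cluster preferentially.

Set aside 2 µl of each as insurance, bring the rest to 50 µl with 10 mM Tris, and add 45 µl of well-mixed, room temperature AMPure XP or equivalent (0.9x). Bind for five minutes, clear on the magnet, and wash twice with fresh 80% ethanol. Dry only until the shine goes, then elute in 15 µl. Keep the supernatants until you've confirmed recovery, since anything that failed to bind can be rescued with more beads. Expect to lose around 20 to 30% of the library.

Rerun the five on the TapeStation and requantify before pooling. You want dimer below about 0.5% for a patterned flow cell, while nonpatterned ones tolerate a few percent. If a spike remains, do a 0.8x cleanup on the final pool, which is more stringent but costs some of your shorter fragments. Allow about an hour and a half including the checks.

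If any of the five is too dilute to survive that loss and still meet your facility's minimum, pool first instead. Combine all twelve by the molarity of the main peak alone, using about half of each at most, and clean the pool at 0.9x. The larger amount of DNA is easier to recover, and you keep material for a second attempt. Use the TapeStation region values for this, because Qubit and qPCR both count the dimer. I'd avoid extra PCR unless you're really short, and then only after cleanup, as dimer amplifies very well.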